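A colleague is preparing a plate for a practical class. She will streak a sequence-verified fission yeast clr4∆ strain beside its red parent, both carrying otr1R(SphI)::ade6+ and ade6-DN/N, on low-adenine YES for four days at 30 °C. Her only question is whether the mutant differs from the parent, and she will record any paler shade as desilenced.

The exact shade matters when unknown mutants are picked or ranked by whiteness. Complete heterochromatin loss looks pink with an ade6 deletion and paler with a missense allele, so a whites-only rule can discard real hits.

Here, however, she is comparing one known mutant with its parent, and clr4∆ is the paler of the two with either allele. Labs differ in the shade they see, but her side-by-side streak already checks that, and pink would answer her question as well as white. She should run and score the plate as planned.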